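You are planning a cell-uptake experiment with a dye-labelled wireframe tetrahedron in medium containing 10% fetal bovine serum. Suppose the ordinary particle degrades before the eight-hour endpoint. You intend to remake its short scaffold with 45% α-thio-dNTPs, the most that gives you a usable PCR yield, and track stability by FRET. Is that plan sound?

A PCR band arises whenever the polymerase completes the strand, whether or not that strand can fold. Small wireframes made with 35% or more analogue can fold worse, and last less well in diluted mouse serum, than those made with 20%. For your tetrahedron in bovine serum, this is a risk to test. Replace 0%, 20% and 35% of each dNTP, compare folding by gel, and measure eight-hour survival in your medium and matched nuclease-free buffer. Start with 20%, and go higher only if both folding and survival justify it.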